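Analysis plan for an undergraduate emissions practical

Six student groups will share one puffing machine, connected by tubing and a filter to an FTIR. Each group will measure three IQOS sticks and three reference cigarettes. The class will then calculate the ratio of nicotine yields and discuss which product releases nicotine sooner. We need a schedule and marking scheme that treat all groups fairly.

A quickly pooled class result could present a growing measurement delay as slow release from IQOS. Its nicotine coincides with the volatile gases for the opening sticks and lags increasingly afterwards, whereas cigarette nicotine shows no such progression. Build-up also reduces sample delivery for both products, disadvantaging later groups. If the lag comes from deposited nicotine evaporating again, one group's sample could even contribute to the next group's trace.

Before term, a demonstrator will run eighteen IQOS sticks from a clean start, recording lag and integrated yield, and then test recovery with one stick after cleaning and filter replacement.

Students will retain their first sticks. They will calculate yield by integrating mass concentration multiplied by flow, tail included, and label any peak-based estimate an upper bound. Early sticks provide a practical common basis without guaranteeing a more accurate ratio, so the marking value will come from direct pad collection of both products.

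Groups will share a path only if timing and yield prove stable. Otherwise, we will timetable cleaning and a new filter before every set of three, and check that schedule against the pads before issuing the worksheet.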